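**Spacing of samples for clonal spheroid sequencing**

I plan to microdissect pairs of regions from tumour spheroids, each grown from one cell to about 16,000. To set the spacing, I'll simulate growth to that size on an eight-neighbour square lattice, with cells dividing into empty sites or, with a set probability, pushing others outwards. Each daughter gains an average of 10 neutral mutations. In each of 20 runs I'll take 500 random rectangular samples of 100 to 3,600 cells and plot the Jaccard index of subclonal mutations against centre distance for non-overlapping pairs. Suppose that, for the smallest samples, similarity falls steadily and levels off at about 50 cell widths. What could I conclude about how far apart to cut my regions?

Similarity falls with distance because daughters are born beside each other and inherit their parent's mutations. Related cells form patches, which pushing stretches and mixes. The distance at which the curve levels off reflects the size of those patches, and so depends on the size and geometry of the whole population.

That makes it important that your lattice is flat and your spheroids are not. Relatives also stay near one another in three dimensions, so the general decline should carry over. The distance will not. A disc of 16,000 cells is roughly 140 cells across, whereas a ball of 16,000 is only about 31 across, or roughly 0.5 mm with 15 μm cells. A separation of 50 cell widths is greater than the diameter of your entire spheroid.

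You could therefore conclude that more distant regions should share fewer subclonal mutations, but you could not take a cutting distance from this simulation. Your plateau lies at about a third of the disc's diameter, which would correspond to about 11 cell widths in the spheroid. That is only a guess, because lineages have more room to pass around each other in three dimensions. Sample geometry changes too: 100 cells form a square 10 cells wide but a cube under 5 wide, while a 3,600-cell cube spans about half the spheroid's diameter.

Rerun the model on a three-dimensional lattice to 16,000 cells, using a range of pushing probabilities and sampling the shapes you can actually dissect, including their section thickness. Apply your expected sequencing detection limit, then see whether a plateau appears within the available distances. If you must cut before doing that, take small regions from opposite sides and record their positions. This gives you the best chance of sampling different lineages, without establishing that the regions are independent.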